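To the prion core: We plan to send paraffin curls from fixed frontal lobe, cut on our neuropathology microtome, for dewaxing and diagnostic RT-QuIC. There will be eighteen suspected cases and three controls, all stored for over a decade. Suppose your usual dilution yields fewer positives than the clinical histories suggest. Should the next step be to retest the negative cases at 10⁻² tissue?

That would mean raising the input only for samples that gave an unwelcome answer. Whenever a test has some background, such selective second chances can only add positives, whether or not they are real.

You might well get more reactions, since dewaxed brain largely escapes the inhibition seen with concentrated frozen brain. Some could be true weak cases. However, non-prion tissue can also react at 10⁻² and 10⁻³, with unexplained differences between laboratories, and three controls could easily miss this. You would risk reporting prion disease wrongly.

Please send dozens of matched negatives and some known positives, including weak ones. To exclude microtome carry-over, trim every block with a new blade and cut its curls with another. We'll request clean recuts of anything suspect, as contamination can persist where random reactions fade. We'll then titrate the known samples and report at the one dilution that discriminates best, starting from 10⁻⁴ tissue, or 1:1,000 of a 10% homogenate. If a case reacts only at 10⁻² or 10⁻³, confirm it by immunohistochemistry before calling it positive.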